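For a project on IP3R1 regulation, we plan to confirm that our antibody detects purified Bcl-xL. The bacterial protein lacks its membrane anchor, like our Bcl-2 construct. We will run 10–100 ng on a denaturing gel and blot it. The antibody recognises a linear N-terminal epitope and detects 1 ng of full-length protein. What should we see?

Sensitivity is the usual worry, but even the smallest load is ten times a detectable amount.

More interesting is the use of a fragment in place of the whole, since binding can weaken when something that assists it is absent. Some antibody fragments, for example, bind a receptor on cells only when a drug is there to complete the contact. Bcl-xL itself loses its inhibition of IP3R1 without the anchor, possibly through poor positioning, although purified Bcl-2 does not.

For this to mislead us, however, the readout must depend on the missing part. Our protein may well be inactive on channels, but a denaturing blot asks only for a short stretch of chain, which lies at the end that we kept. Expect a band slightly below the full-length position, strengthening with load, and run the blot as planned.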